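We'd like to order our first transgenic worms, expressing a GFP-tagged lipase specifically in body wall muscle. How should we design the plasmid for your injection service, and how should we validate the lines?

We'd use the myo-3 promoter driving your lipase cDNA, fused to GFP through a short flexible linker, with the unc-54 3' UTR. Choose cDNA because native introns can contain enhancers, and many lipases are normally expressed in the intestine. A worm-optimized GFP with synthetic introns keeps expression strong. Note that myo-3 is also active in vulval and enteric muscles.

Check the protein's targeting signals before cloning. A C-terminal tag, with the lipase's stop codon removed, is the usual choice and preserves any signal peptide. A secreted lipase may leave the muscle and collect in coelomocytes. If it's lysosomal, mCherry tolerates the acidity better than GFP.

Sequence the whole plasmid and send clean, column-purified DNA, typically 20 µl at 100 ng/µl or more. Request injection into N2 at about 10 ng/µl, with a red pharyngeal marker and carrier DNA to 100 ng/µl, and ask for three independent lines. Order a matching myo-3p::GFP control at the same time.

When the worms arrive:

1. Pick marker-positive animals, record the transmission rate and freeze each line early.
2. Image L4s or young adults, looking for four muscle quadrants along the body. Some missing cells are normal with arrays.
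3. Check other tissues against N2 at identical settings. Gut granules autofluoresce, and the unc-54 3' UTR can give some posterior gut expression, which switching to tbb-2 usually reduces.
4. Run an anti-GFP western to confirm that the fusion is full length.
5. Test function by mutant rescue or a lipid assay. A catalytically dead version is the best control for any fat phenotype.
6. Compare growth and movement with array-negative siblings. If the worms are sick or the GFP aggregates, reinject at 1 to 2 ng/µl.

Arrays are quickest and fine for a first look. For quantitative lipid measurements or lifespan, order a single-copy insertion instead, which is dimmer but stable and uniform. That needs a targeting backbone, so decide before you clone.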